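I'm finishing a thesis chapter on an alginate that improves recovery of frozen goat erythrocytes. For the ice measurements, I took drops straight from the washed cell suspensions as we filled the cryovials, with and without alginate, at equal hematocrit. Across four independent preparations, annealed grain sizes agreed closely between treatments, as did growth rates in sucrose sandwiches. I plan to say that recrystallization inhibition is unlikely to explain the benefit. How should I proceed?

Go ahead with that reading. Negative ice assays can be deceptive when they leave out the cells, since an additive may become active only in their presence. Your drops came from the suspensions you actually freeze, so the cells were already there at working density, with a matched control.

Report the ratio of treated to untreated grain size with its confidence interval, and give the hematocrit and alginate dose. Write that no inhibition was detectable in the complete freezing mixture under your assay conditions, then discuss other routes to protection.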